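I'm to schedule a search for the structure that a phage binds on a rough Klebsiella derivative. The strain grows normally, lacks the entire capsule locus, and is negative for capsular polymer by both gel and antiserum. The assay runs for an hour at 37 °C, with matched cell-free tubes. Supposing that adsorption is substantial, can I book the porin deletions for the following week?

Loss of phage on plastic is the obvious worry, but the cell-free tubes account for it.

I am relying on a mutant to represent complete absence, which goes wrong when a remnant keeps doing the job. Some rough mutants, even ΔwcaJ, retain large polysaccharide that probably captures phage over an hour and mimics another receptor. Reports disagree, so a strain known only to be rough would need a gel and comparison with other mutants.

But there must be capsular material left for that to happen. This strain has lost the whole locus, and the polymer's absence has been shown directly in two ways. Binding would have to involve something else, and porins are reasonable candidates. I'll run three adsorption replicates this week and book the deletions for next week.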